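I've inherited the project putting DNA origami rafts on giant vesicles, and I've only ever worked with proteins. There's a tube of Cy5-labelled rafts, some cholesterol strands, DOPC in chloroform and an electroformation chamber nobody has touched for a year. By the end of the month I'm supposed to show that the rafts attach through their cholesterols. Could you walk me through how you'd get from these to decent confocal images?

I'd electroform vesicles in sucrose, settle them in salty buffer, and compare rafts with and without cholesterol. That control matters because magnesium alone can stick DNA to DOPC.

- Check that the cholesterol strands match the rafts' handles, and that the rafts give one band on agarose containing 11 mM MgCl₂.
- Clean the chamber with ethanol and check its contacts. Assuming ITO slides, spread 10 µL of 2 mg/mL DOPC on each conductive face and dry under vacuum for an hour.
- Prepare imaging buffer (10 mM Tris pH 8, 5 mM MgCl₂, 300 mM NaCl) and sucrose of matching osmolarity, roughly 600 mM.
- Fill with sucrose and apply 10 Hz, 2 V peak to peak, for two hours. If few vesicles form, try fresh DOPC.
- Anneal about two cholesterol strands per handle for an hour at room temperature. If rafts clump, add the strands to the vesicles first instead.
- In BSA-blocked wells, mix 20 µL vesicles into 180 µL buffer with 0.5 to 1 nM rafts, using cut tips. Wait an hour.
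- Image vesicle equators at 640 nm with identical settings, comparing about 30 per condition.

You want rings only with cholesterol. If the control also glows, lower the magnesium. Practise making vesicles in week one, since they're visible in transmitted light and cost you no rafts.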